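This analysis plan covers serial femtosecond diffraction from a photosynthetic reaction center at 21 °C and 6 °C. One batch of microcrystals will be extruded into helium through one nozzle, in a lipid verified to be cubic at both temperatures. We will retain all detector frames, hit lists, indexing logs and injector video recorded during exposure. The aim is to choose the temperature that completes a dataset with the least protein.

The primary outcome will be indexed frames per collected frame at matched flow. Cooling can stiffen the matrix, which widens and forms lumps under the pulses instead of detaching. The longer path may roughly double hits, while overlaps reduce the percentage indexed, so ranking by that percentage could reject the more productive condition. Because supporting evidence is limited, we will average dozens of beam-on diameters per temperature to obtain the cold-to-warm ratio r. We will compare cold hits with the rough prediction 1 − (1 − H)^r, where H is the warm hit fraction.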